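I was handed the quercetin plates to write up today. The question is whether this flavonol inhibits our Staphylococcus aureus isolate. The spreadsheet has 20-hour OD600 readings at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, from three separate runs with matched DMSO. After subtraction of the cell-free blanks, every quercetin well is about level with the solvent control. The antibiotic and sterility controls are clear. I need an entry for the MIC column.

Most people would start by writing "MIC > 512 µg/mL," and that is my inclination too. Does anything stand in the way?

It would be unjustified if I had only a high dose or two. Some flavonols suppress S. aureus over a short stretch of concentrations, then let it grow at two to four times the MIC. Others only work near the top, or kill with no regrowth. Calling one inactive therefore takes doubling steps over roughly 8–512 µg/mL, with every well examined.

This spreadsheet already covers that, and goes down to 2. There are no gaps where a window could sit, and the bacteria grew at every step in every run. The blanks account for quercetin's color and any precipitate, and the controls behaved. The usual conclusion holds, and I need no further plates.

I am entering "MIC > 512 µg/mL; growth throughout 2–512 µg/mL at 20 hours." Quercetin results vary between labs, so I will note that colleagues should check their own isolates before borrowing this value.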